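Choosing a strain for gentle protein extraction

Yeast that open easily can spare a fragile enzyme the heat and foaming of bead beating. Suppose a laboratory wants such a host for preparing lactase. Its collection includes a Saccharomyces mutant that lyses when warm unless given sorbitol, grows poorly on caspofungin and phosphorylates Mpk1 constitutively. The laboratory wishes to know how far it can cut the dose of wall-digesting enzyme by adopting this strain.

The saving depends on an easily digested wall, which these observations do not establish. Glycerol accumulation raises turgor, and cells respond by fortifying their walls. Heat adds stress, sorbitol offsets the pressure and caspofungin prevents fortification. Such a strain could need more enzyme than its parent. Three tests distinguish the cases.

Begin with digestion. Resuspend washed log-phase mutant and parent cells in water to an A600 of roughly 0.7. Add Zymolyase 20T at 150 µg/ml and record A600(t)/A600(0). Run untreated suspensions to reveal lysis from osmotic shock alone. A steeper fall suggests a defective wall, and a shallower one suggests fortification.

Next, determine intracellular glycerol in unstressed cultures and divide by culture density. Include fps1Δ, which lacks the export channel. An export defect can raise glycerol severalfold or more.

Then remove both GPD1 and GPD2 from the mutant, since either gene may sustain lysis. Reassess lysis, Mpk1 phosphorylation and caspofungin sensitivity. Homozygous diploids help because they lyse more clearly and acquire suppressors less easily.

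Rapid digestion with normal glycerol and no suppression justifies treating the strain as a wall mutant and titrating the enzyme downward. Slow digestion with high glycerol and suppression indicates a glycerol disorder and argues for another host.

To locate such a disorder, introduce fps1Δ and compare growth at a semi-permissive temperature, searching near 34.5°C. Overproduction should aggravate the fps1Δ defect, whereas impaired channel function should add nothing. Confirm by following labeled glycerol release after hypo-osmotic shock, allowing for poorer loading in channel mutants. Rescue by multicopy FPS1 and resistance to 5–10 mM arsenite, which enters through Fps1, also support retention. Protein abundance is no guide, because poorly active Fps1 can accumulate.

Leave discordant cases unassigned, as remodeling can make defective walls resist digestion. The pressure explanation rests on limited evidence with turgor inferred, so its frequency is unknown and each background needs these tests.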